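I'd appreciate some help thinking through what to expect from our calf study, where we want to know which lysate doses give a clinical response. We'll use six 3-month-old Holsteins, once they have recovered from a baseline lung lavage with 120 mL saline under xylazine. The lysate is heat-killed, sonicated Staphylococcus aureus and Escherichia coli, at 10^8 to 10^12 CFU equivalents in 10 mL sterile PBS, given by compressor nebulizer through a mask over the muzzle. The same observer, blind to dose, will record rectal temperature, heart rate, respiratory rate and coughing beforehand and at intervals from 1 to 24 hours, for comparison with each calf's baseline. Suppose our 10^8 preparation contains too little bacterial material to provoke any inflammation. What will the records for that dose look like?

An inhaled bacterial lysate causes clinical signs through innate immunity. Endotoxin, lipoproteins and cell wall fragments activate airway macrophages and epithelium, whose cytokines recruit neutrophils and, in sufficient amounts, produce fever and faster breathing within hours. The bacteria are dead, so a dose too small to start this response cannot grow into a larger one.

What remains is essentially a saline aerosol delivered through a mask. Could that alone look like a response? It would have to irritate the airways or disturb the calves for hours. PBS is isotonic and near neutral, and only a fraction of the 10 mL reaches the lungs, where it is readily absorbed. A calf may cough or resist the mask, but the resulting rise in heart and respiratory rates should largely settle before your first reading at one hour. The sedation and lavage should contribute little, since you are waiting for recovery.

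The 10^8 records should therefore stay close to each calf's baseline throughout the 24 hours. As rough guides, expect temperatures of 38.5 to 39.5 °C, heart rates of 70 to 110 and respiratory rates of 20 to 40 per minute, with no more than an occasional cough. There will be ordinary scatter with feeding and handling, and temperature may drift up by roughly half a degree towards evening, but there should be no sustained fever accompanied by rapid breathing. You would record this dose as producing no clinical response.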